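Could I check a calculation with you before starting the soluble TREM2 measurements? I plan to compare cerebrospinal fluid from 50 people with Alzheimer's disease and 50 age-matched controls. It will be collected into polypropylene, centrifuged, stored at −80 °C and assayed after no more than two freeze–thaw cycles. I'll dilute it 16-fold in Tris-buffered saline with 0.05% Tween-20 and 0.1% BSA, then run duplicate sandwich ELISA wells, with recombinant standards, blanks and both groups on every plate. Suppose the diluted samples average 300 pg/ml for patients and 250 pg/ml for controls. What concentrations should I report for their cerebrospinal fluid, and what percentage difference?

I start by multiplying by the dilution factor, which gives 4,800 pg/ml from 300 and 4,000 pg/ml from 250. Both are plausible for soluble TREM2 in cerebrospinal fluid. Then I ask whether anything makes the samples behave differently from each other or from the standards.

Freezing and thawing is one candidate, since the samples have a handling history that fresh standards lack. However, soluble TREM2 is a fairly stable ectodomain, and polypropylene, storage at −80 °C and no more than two cycles are mild conditions. An equal proportional loss would cancel in the ratio. To create this whole difference, controls would have to lose about 17% more of their signal than patients, which would require both substantial instability and systematically different handling. I would expect a few percent at most, so I see no reason to correct for it.

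The other difference is that native protein in diluted fluid is being read against a recombinant standard. Cerebrospinal fluid is low in protein to begin with, and after 16-fold dilution the wells contain mostly buffer, with BSA and Tween limiting adsorption. With standards in the same diluent, appreciable matrix effects are unlikely. Any difference in antibody recognition of the recombinant protein would mainly scale both groups together, affecting comparison with other assays while leaving the percentage intact.

I would report means of 4.8 ng/ml for patients and 4.0 ng/ml for controls, as measured against the recombinant standard, provided the 300 and 250 are well concentrations that the software has not already corrected for dilution. Patients are higher by 0.8 ng/ml, or 20% relative to controls.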